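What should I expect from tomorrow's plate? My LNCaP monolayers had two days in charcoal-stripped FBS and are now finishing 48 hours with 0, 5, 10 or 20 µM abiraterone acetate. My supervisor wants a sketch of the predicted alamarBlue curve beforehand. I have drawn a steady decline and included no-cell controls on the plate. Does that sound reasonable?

Best answer: You are giving an anti-androgen to monolayers already deprived of androgen, so I would draw the curve rising above vehicle, especially at 10 and 20 µM. Draw DNA and ATP flat or slightly down. Abiraterone acetate appears to make each cell reduce more dye, as does enzalutamide, and your no-cell controls will miss that. Take cell number from DNA or counts in matched wells. The evidence is from a single lab, so check by dividing fluorescence by DNA, both blank-corrected and relative to stripped-serum vehicle. Ratios consistently above one indicate inflation.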